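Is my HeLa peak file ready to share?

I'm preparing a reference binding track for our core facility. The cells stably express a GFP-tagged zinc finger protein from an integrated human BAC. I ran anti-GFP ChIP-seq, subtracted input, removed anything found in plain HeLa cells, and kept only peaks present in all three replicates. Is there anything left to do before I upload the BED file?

Yes. Find the BAC's complete genomic span and pull out all peaks overlapping it. Your tagged cells have extra copies of that stretch, which can inflate whatever background survives subtraction. Plain HeLa lacks the BAC and every replicate has it, so spurious calls can pass all your filters.

Build a motif from the other peaks. Put a removed peak back only with separate evidence, such as a strong summit match that is rare in random windows there. Upload the remainder labeled unresolved, since some could be real. This effect is sparsely documented, so check whether your calls crowd between the clone's ends.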